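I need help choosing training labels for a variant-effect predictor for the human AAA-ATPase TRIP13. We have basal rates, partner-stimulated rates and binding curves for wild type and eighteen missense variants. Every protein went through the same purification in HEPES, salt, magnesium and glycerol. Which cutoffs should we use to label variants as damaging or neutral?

Repurify wild type and every variant with and without ADP before setting cutoffs. Nucleotide-free purification can make functional variants look damaged and abnormal ones look neutral, and your predictor would learn those errors. Briefly supplying ATP afterwards is no reliable remedy.

Divide each harvest before lysis, keeping 1 mM ADP throughout one purification only. Match final assay ADP and score against correspondingly prepared wild type. Assign labels where the conditions agree, and mark the rest as preparation-dependent. Since this has been shown for a single enzyme, start with a few variants.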